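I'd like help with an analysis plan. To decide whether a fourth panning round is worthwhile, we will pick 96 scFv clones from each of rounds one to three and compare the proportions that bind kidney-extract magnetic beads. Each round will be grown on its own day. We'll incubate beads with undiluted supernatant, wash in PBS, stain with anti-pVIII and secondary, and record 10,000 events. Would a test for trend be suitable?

Any such test assumes that "positive" means the same thing in every group, and your groups may contain quite different amounts of the thing being stained. If background climbs with amount, a shift in concentration turns into a shift in the apparent success rate, which statistics will faithfully declare significant.

Phage yield can vary with the day of culture, and panning can favour clones that propagate well. Some phage can cling to extract-coated beads regardless of their scFv, and after a PBS wash they may stain strongly enough to give high background at 10^10/mL. If round three produces more phage, you could overestimate enrichment and stop too early.

So change the staining before fitting a trend. Leave the supernatant on the beads, add mouse anti-pVIII at 1 µg/mL, and shake for one hour at room temperature. Then spin at 8,000 × g for ten minutes, wash once in PBS, and add secondary at about 4 µg/mL. Although the free phage probably consume much of the antibody, binders still show, and background can stay low across a hundredfold span of titres.

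Verify this first with scFv-free phage from 10^8 to 10^10/mL, with and without the early wash. If the unwashed series is flatter, divide each clone's geometric mean by that series' average, fix a cutoff in advance (two is workable, though arbitrary), and test the trend in those provisional hits.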